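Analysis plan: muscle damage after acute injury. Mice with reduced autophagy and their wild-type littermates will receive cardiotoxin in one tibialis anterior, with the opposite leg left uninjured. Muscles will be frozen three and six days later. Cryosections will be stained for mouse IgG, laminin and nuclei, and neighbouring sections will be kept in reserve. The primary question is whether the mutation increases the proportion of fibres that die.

IgG positivity alone will not define death, because it records membrane permeability. In autophagy-attenuated muscle, fibres across most of a section can admit IgG and apparently survive, potentially inflating necrosis by tens of percentage points in one genotype. Internalised dystrophin occurs in these fibres too and will not count as confirmation.

We will image whole sections, taking IgG thresholds and normal sizes from each genotype's uninjured muscles. A blinded scorer, consulting adjacent H&E, will classify positive fibres as follows.

- Leaky fibres have normal size and shape, peripheral nuclei and no surrounding infiltrate.
- Necrotic fibres are surrounded or invaded by infiltrating cells and are typically small or irregular.

Each class will be reported per mouse as 100 × class count / all fibres, with regenerating and ambiguous fibres listed separately. We will also report infiltrated area and necrotic density within it.

Because evidence for survival is limited, we will examine corresponding regions at day 6. Full-sized, IgG-negative fibres with peripheral nuclei and sarcolemmal dystrophin will support survival. Small, centrally nucleated fibres expressing embryonic myosin will indicate replacement.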